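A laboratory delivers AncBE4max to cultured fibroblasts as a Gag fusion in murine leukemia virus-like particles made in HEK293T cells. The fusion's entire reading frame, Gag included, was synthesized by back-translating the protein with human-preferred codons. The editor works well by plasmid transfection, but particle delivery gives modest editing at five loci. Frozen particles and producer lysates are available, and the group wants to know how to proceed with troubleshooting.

When a fusion retains the native viral Gag coding sequence, that segment can restrict editor supply, even if the editor expresses well alone and the backbone works with other cargo. Humanizing it can roughly double the packaged editor. Here, however, Gag already has codons suited to the human producer cells. There is no native segment to replace, so ordinary troubleshooting is the right course.

1. Prepare a fresh batch to exclude storage damage. For a 75 cm² flask, start with 400 ng envelope, 3,375 ng Gag-Pol helper, 1,125 ng fusion and 4,400 ng guide plasmid. Keep the existing helper sequence.

2. Quantify editor by Cas9 or tag ELISA and capsid by p30 ELISA. Estimate particle number as 0.2 × p30 molecules / 1,800. This assumes that 20% of p30 is in particles and that each contains 1,800 copies. Record the editor-to-p30 ratio to separate loading from yield.

3. Run a dose curve at each locus, with untreated cells as a background control. Remember that a plateau can reflect saturated uptake as well as limited enzyme activity.

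4. If cargo is scarce, blot the producer lysates for full-length fusion and titrate the fusion-to-helper plasmid ratio. Track both loading and particle yield, since improving one may cost the other.

5. If cargo is plentiful, measure guide RNA in the particles by reverse transcription and quantitative PCR. Blot the particles to confirm that the protease releases the editor from Gag.

6. If guide loading and release are sound, examine uracil repair and deaminase activity. Test additional uracil glycosylase inhibitor and a faster deaminase separately, each against the current construct at a matched dose, pairing results by locus.

Report the final efficiencies together with the construct, dose and recipient cells, because they describe that formulation and may not reflect the most the editor can achieve.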